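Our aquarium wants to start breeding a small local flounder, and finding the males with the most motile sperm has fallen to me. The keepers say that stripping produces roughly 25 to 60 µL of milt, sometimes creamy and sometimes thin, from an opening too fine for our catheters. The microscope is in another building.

I must have extender in the syringe before I strip, so that the milt is diluted the moment it leaves the fish. Those thin samples probably contain urine, and the creamy ones may too. Urine can trigger sperm prematurely, so after a walk with undiluted milt I might mistake handling damage for a poor male. Picking out creamy drops would also throw away usable cells.

I will hold 100 µL of extender at the tip, draw in every drop and mix gently. The final reading minus 100 µL gives my yield. Then I will bring the extender up to four times that yield, carry the tube over ice, and promptly score three seawater activations at a fixed time.

I am borrowing this from Senegalese sole, where the known benefit concerns motility rather than fertility. Before ranking anyone, I will confirm that modified Leibovitz keeps flounder sperm still until activation. I will also collect from each male both with and without the preload, alternating the order, and compare motility fresh and after chilling.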